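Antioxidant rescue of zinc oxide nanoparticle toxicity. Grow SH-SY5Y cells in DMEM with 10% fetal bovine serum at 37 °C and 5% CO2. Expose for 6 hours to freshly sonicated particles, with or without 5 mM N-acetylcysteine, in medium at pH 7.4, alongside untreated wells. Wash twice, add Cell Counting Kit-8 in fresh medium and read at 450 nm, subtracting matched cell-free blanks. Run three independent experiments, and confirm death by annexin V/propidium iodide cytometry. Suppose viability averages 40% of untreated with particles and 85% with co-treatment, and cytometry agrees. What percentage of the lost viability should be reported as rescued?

The particles lower viability from 100% to 40%, a loss of 60 percentage points, and co-treatment restores 45 of them. The first question is whether that recovery could be an assay artefact. N-acetylcysteine can reduce the kit's tetrazolium dye directly, and particles can scatter light. However, two washes and fresh medium leave little free thiol, matched blanks account for background, and cytometry agrees without relying on dye reduction. Interference is therefore unlikely to explain much of the gain.

N-acetylcysteine might also raise the signal in otherwise untreated cells. Six hours allows little extra growth, and accounting for the whole difference would require the signal per surviving cell to more than double. That would not produce the matching fall in annexin V/propidium iodide staining.

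The more substantial concern is mechanism. Zinc oxide toxicity depends heavily on dissolved zinc, which N-acetylcysteine can bind. At 5 mM, it would be in roughly tenfold or greater excess over total zinc at typical doses of tens of micrograms per millilitre. Chelation could therefore supply much of the protection. This changes the explanation for survival, but not the amount measured.

The rescued fraction is (85 − 40)/(100 − 40) × 100, so 75% of the lost viability should be reported as rescued. It is best calculated within each experiment and presented as the mean with its spread. The effect should be described as protection by N-acetylcysteine at six hours, since these data alone do not establish an antioxidant mechanism.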